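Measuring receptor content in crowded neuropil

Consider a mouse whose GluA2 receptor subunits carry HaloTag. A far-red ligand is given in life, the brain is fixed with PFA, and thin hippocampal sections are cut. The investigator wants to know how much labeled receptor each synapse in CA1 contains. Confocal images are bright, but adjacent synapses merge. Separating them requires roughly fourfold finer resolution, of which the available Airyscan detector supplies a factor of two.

Transfer gelled sections directly into pure water, omitting customary protease or SDS softening, which can release dye-bearing protein. Three 1-hour washes give about twofold expansion; PBS gives less.

To prepare them, anchor for 1 hour in 0.033 mg/ml acryloyl-X in PBS. Infiltrate for 30 minutes on ice with PBS containing 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml each of APS and TEMED, and 20 µg/ml 4-hydroxy-TEMPO. Polymerize at 37°C for 1 hour.

Because outcomes differ between laboratories, first verify swelling, integrity and total fluorescence in one section.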